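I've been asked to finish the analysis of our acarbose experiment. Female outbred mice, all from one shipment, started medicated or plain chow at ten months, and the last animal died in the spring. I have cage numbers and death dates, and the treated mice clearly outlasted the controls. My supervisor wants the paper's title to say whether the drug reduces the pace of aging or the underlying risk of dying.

First I must arrange an independent cohort, because no P value from this shipment can justify either title. In a Gompertz fit, a handful of early treated deaths can lift the baseline and flatten the slope, imitating slower aging. New mice might reproduce the hazard ratio yet lose that pattern, and resampling my cages wouldn't warn me. How commonly this happens is unsettled. I'll estimate both parameters in each cohort and choose a label only if the shifts match in sign and rough magnitude. Until then, our title says "extends survival."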